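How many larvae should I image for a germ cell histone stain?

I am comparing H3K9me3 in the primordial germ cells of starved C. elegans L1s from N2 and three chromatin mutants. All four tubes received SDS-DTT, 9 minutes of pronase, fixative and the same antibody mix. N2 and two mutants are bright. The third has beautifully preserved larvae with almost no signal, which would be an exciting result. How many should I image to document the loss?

Your dark strain is also the beautifully preserved one, which suggests that antibody never got inside. Before imaging more, check its somatic nuclei. If those are dark too, you cannot claim germ cell loss.

Even strains with no reported cuticle defect digest at different rates. Some need 7 minutes, others need 15–30, and occasionally one resists even 30. These timings come from one laboratory, so pilot your own strains.

Repeat the preparation, letting each tube set its own time. During room-temperature digestion in 15 mg/mL pronase E, pass the suspension through a 25-gauge needle a few times per minute. Every few minutes, examine 1–2 µL under a dissecting microscope. As soon as fragments and dust-like single cells increase, stop that tube with 900 µL L-15 containing fetal bovine serum. Record the time, wash twice and fix.

Once somatic nuclei stain, divide each germ nucleus's mean intensity by its nearest somatic neighbor's, assuming the mutation spares somatic H3K9me3. Larvae that stay intact through 30 minutes and then fail to stain are a technical failure.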